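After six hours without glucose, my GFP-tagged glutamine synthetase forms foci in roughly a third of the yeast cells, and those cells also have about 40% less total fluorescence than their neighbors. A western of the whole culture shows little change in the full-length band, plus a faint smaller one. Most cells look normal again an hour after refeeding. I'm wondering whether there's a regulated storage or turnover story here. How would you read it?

I'd read this as reversible assembly, with the dimming probably caused by pH. Starvation acidifies the yeast cytosol, much more in some cells than others. That both drives Gln1 into filaments and quenches GFP, so the most acidic cells would have foci and look dimmer without losing protein. Storage is plausible, but evidence for turnover is weak. Your western can't settle it, because a 40% loss in a third of cells is only about 13% overall.

I'd test it in this order:

- Clamp starved cells at pH 7.5 in glucose-free buffer with 2 mM dinitrophenol. Brightness returning within minutes indicates quenching. Fed cells clamped near pH 6 provide the converse test.
- Follow individual cells through refeeding with cycloheximide. Recovery without synthesis supports reuse of existing protein.
- Sum unsaturated z-stacks, since clipped or out-of-focus foci undercount fluorescence.
- Size the smaller band. About 27 kDa suggests free GFP from vacuolar degradation, especially if it increases with starvation and disappears in pep4Δ. An atg1Δ strain tests for autophagy, and rapid TCA extraction limits clipping during lysis.

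Before building a storage story, confirm the foci with a monomeric tag or immunofluorescence, because GFP's weak dimerization can promote assembly of oligomeric enzymes. I'd choose mScarlet-I, which should stay bright in acidified yeast where mNeonGreen dims. Check that with free, constitutive mScarlet-I starved alongside, then compare the fusion's signal, normalized to cell size, in cells with and without foci. Also read up on Gln1 filaments to see what's already established.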